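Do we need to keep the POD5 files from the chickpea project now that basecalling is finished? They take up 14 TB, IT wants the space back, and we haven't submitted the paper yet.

Yes, keep them at least until the paper is accepted, but they can move off the server. You can't regenerate the signal from basecalled reads, and a reviewer may ask for newer basecalling or methylation calls.

Ask IT for tape or cold storage, checking retrieval fees if it is in the cloud. Failing that, two 18 to 20 TB drives, each holding a full copy in a different place, will do. Verify checksums before deleting the originals, and store the run reports, sample sheet and basecaller version and model alongside them.

Deposit the basecalled reads in ENA or SRA now, under embargo. After publication, you can delete the POD5 files if no reanalysis is planned and your funder's and institution's retention rules allow it.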